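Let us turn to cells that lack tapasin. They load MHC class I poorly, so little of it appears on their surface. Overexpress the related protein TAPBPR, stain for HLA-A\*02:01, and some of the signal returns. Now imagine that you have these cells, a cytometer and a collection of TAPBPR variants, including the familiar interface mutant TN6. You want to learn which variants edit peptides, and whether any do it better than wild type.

Begin by replacing the membrane anchor. Attach the luminal domain of TAPBPR to the transmembrane domain of HLA-G, so that the protein reaches the cell surface. Rescue then depends on engaging folded MHC-I, as editing does.

Why go to that trouble? Natural TAPBPR remains mainly in the ER and Golgi, among nascent molecules that it seems to recognize less strictly. TN6 has lost binding to folded MHC-I, and is a sound negative control in a test tube, yet at full length it rescues broadly as well as wild type. A broken editor can pass your test. Reserve the native anchor and tail for questions about intracellular chaperoning, with empty vector as your baseline and perhaps a core-disrupting mutant as your inactive control.

Next, put wild type and TN6 through both formats. Subtract vector fluorescence from each, then divide the mutant value by the wild-type value. TN6 should come out high with the native anchor and close to zero in the chimera. Should chimeric TN6 rescue, you cannot call your signal editing.

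Also measure total and surface TAPBPR, and be careful with negatives. An active editor can fail to rescue, possibly because too much of it inside the cell holds MHC-I back.

Now you can screen. Mutagenize the chimera's interface, especially near the MHC-I α2 helix, and sort the cells with the most surface MHC-I. Favor positions that tolerate mutation, and substitutions enriched more strongly in the chimera than in the native format.

Finally, purify the ectodomains of hits and their combinations. Follow fluorescent peptide loading by polarization, using a moderately stable placeholder that barely exchanges unaided. Fit one exponential per TAPBPR concentration, plot apparent rate against concentration, and compare slopes.

Remember that nascent chaperoning is an inference, and the evidence comes from overexpression in one cell line. Repeat your controls for every allotype, since even the wild-type chimera does not rescue HLA-A\*01:01.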